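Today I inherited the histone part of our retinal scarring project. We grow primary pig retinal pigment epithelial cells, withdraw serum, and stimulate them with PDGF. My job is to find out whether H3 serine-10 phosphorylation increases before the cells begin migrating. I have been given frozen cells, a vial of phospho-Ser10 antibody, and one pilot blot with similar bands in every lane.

I need to know what that vial recognizes before I trust the pilot. Dimethylated lysine 9 blocks many such antibodies, and in starved human fibroblasts the detectable EGF increase falls on precisely those tails. PDGF can raise this dual mark in retinal epithelium too. Still, evidence that S10ph alone stays flat is narrow and labs disagree, so I must measure both in pig cells.

I will order anti-H3K9me2S10ph as my lead probe and test both antibodies against unmodified, K9me2, S10ph and K9me2S10ph peptides at 0.5 and 1 µg. I will accept the new one only if it binds its target alone.

Next I will starve for about 24 hours and sample at several times around 30 minutes, comparing cell cycle profiles so that mitotic cells do not fool me. Acid extracts will go on three BSA-blocked blots, for the dual mark, conventional S10ph and total H3, each in its linear range. For each mark separately, I will divide by total H3 and then by the average vehicle ratio.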